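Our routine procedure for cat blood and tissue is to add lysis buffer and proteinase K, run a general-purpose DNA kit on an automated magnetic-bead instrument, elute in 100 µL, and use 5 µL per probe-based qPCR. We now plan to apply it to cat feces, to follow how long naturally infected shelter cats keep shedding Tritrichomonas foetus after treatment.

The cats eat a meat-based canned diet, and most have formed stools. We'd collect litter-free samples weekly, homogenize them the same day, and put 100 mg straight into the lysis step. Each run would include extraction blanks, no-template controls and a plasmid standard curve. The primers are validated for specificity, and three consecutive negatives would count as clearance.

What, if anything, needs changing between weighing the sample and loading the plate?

For three negatives to mean clearance, any parasite DNA in the sample has to be released, recovered and amplified, even when little is present.

Release is not a major concern, since T. foetus is a fragile trophozoite without a tough cyst wall, and lysis buffer with proteinase K should open it. Same-day homogenization limits degradation and patchiness, and repeated sampling helps with intermittent shedding. Your blanks and validated primers address false positives.

What remains is whether a kit that works on blood and tissue gives amplifiable DNA from feces. Stool contains bile salts, complex polysaccharides and pigments that can carry through bead purification and inhibit the polymerase. Avoiding litter removes one source, but neither a meat diet nor formed stools removes the rest. A 100 mg sample also brings solids and abundant bacterial DNA that may interfere with bead recovery, and each reaction receives the equivalent of 5 mg of feces.

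None of your controls would reveal this, because the blanks and plasmid standards contain no stool. A run could look perfect while a weak positive fails. That matters most after treatment, when counts are low, and inhibition could persist in the same cat from week to week, producing three false negatives and an early clearance date.

I would therefore change to a stool-specific extraction, with inhibitor removal and pelleting of solids before bead binding, on your existing instrument if compatible. Add a fixed, modest amount of unrelated control DNA to every sample at lysis, and compare its Cq with that from a spiked extraction blank. Count a negative only when this control falls within a preset tolerance, such as two cycles. Otherwise, re-extract the sample and treat that week as unresolved until it passes.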